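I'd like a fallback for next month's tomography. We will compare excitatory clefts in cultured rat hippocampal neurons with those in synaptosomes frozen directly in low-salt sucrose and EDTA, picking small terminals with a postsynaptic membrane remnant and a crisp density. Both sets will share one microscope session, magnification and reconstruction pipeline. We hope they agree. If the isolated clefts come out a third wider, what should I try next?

Most people would blame pixel calibration, but your shared session and settings would scale both sets equally. What differs is that one set has had a side ripped away. Such damage can leave a contact recognisable while changing its dimensions, so collecting more of those remnants could just sharpen an overestimate and persuade you that all isolated terminals are useless.

An open postsynaptic patch can sit about 40 nm from its terminal, versus 31 nm in intact synapses, even beneath a crisp density. Selective loss of adhesion molecules may be responsible. Terminals with sealed postsynaptic compartments stay near 32 nm, although the evidence is limited.

Go to the supernatant from an 800 g, 10 minute spin and collect both types. Assign sealed, open or uncertain status first, then compare widths within each preparation. If only the sealed ones match your cultures, use those. If both differ, examine buffer, tissue source and measurement settings.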